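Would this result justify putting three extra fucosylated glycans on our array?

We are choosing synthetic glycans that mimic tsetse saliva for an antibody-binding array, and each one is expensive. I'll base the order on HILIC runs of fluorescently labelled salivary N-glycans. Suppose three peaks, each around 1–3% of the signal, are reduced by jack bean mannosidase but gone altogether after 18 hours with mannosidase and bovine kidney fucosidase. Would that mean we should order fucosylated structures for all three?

Best answer: Most people would start by overlaying the two digests and assigning fucose to whatever the second one removes. That could buy you three glycans the flies don't make. In tsetse saliva, minor fucose-free glycans partly survive mannosidase because terminal GlcNAc protects its arm, yet they vanish in overnight digests that also contain Sigma-Aldrich bovine kidney fucosidase. Trace β-N-acetylglucosaminidase in the preparation is the probable reason, though fuller trimming of exposed mannose could also move the peaks. The following work protects your order in either case.

1. Give a separate aliquot only Streptococcus pneumoniae β-N-acetylglucosaminidase. Use a 10 μL reaction in 50 mM sodium acetate, at 37°C for 16 hours.
2. Profile it alongside undigested material. Any of your three peaks that goes away has terminal GlcNAc.
3. Establish all three compositions by mass spectrometry of the undigested sample, allowing 146 Da per fucose and 203 Da per GlcNAc. This step decides the purchase, because terminal GlcNAc does not exclude fucose elsewhere on the molecule. Fucose confirmed by MS/MS holds whatever the digests show.

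If you also want to know whether your fucosidase is at fault, incubate the labelled pool with and without it, omitting mannosidase but keeping the buffer, dose and 18 hours. A drop of 203 Da reveals glucosaminidase activity, and a drop of 146 Da from a candidate reveals real fucose. An unchanged candidate points to the mannosidase step or handling. Should side activity turn up, try a recombinant fucosidase or a shorter incubation first, then repeat this test and make sure a fucosylated standard is still cleaved.

Hold the order until you have the compositions, and buy fucosylated versions only for the peaks that contain fucose.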